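# Choosing the baseline for a GAL4 rescue experiment

## What goes wrong if I assume the driver is inert?

In third-instar Drosophila larvae homozygous for the GlcAT-P allele brv¹, one chromosome carrying the glial driver repo-GAL4 worsens the phenotype. The already elongated ventral nerve cord is nearly 50% longer than in mutants labeled with Nrv2-GAL4, and the posterior-most peripheral nerves lose nearly half their length.

Comparing a rescue group with mutants lacking the driver therefore measures enhancement minus rescue, and the two can cancel. Roughly 180 µm of cord shortening could look like no effect. Driving GlcAT-P with repo-GAL4 does not restore a normal cord, and whether it gives any hidden partial rescue is not established.

## Can I predict which drivers will do this?

A lethal insertion is a warning, but a harmless-looking insertion site does not clear a driver. Because repo-GAL4 is a homozygous-lethal insertion in repo, reduced Repo function is a possible explanation, but it has not been shown. A linked variant, or strong GAL4 or GFP expression in glia, could be responsible instead, and looking up the insertion would reveal neither.

The effect is known for this driver chromosome in brv¹ larvae. Whether it extends to other drivers, other mutants or otherwise wild-type larvae is not established.

## How should I measure rescue?

Compare mean lengths in three groups:

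- W is wild type.
- D is the homozygous mutant with one driver copy.
- R is the same as D, plus the UAS rescue transgene.

Use the same driver chromosome and imaging reporter in D and R, so the comparison holds whatever causes the enhancement. Keep Tubby balancers out of measured larvae, because Tb¹ reduces mutant cord elongation.

Report D − R with its confidence interval. The fraction rescued is (D − R)/(D − W). Partial rescue may correct only the driver's enhancement, so it does not prove that the original defect was repaired.

Add mutants carrying only the rescue transgene to detect leaky expression. When cross-checking with another driver, allow for where else it is expressed. For example, gcm-GAL4 is also active in hemocytes, so rescue with it does not establish glial action.

## When is a driverless baseline enough?

Compare stage-matched mutant siblings with and without the driver, imaged identically, keeping any planned UAS reporter but omitting the rescue transgene. If they agree within an interval narrower than the smallest rescue that matters, a driverless baseline is adequate. Otherwise, use D as the baseline and try another driver. If you cannot check, judge rescue against D.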